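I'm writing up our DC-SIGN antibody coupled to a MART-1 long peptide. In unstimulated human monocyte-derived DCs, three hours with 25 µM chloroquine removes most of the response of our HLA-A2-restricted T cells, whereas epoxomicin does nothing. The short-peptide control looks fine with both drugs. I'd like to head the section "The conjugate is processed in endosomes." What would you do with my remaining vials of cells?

Use them to stain HLA-A2 after identical drug treatments, dividing background-subtracted fluorescence by each donor's vehicle value. Chloroquine can deplete surface HLA-A2, and plentiful short peptide can conceal that, probably by saturating the T cells. If staining drops, write "chloroquine-sensitive" and explain that processing and MHC-I availability cannot be separated.

Then test epoxomicin and MG132 with and without 100 ng/ml LPS, added together with the conjugate. TLR4 stimulation can bring out proteasome dependence, so assign a route for each state. Both effects rest on limited evidence, so let these checks decide your heading.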